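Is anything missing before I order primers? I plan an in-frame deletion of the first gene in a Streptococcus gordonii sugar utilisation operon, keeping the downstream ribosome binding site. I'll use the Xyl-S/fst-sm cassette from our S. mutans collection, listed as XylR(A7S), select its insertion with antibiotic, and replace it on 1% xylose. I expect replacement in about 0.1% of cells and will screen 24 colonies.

**Best answer:** Polarity is what people usually raise with operons, but your in-frame design deals with it.

I'd look at the step whose reliability is inherited from a different bacterium. A counterselection construct has to be mild enough to carry and severe enough to stop growth on demand. The mutations that get it into that window in one host need not keep it there in another, and being closely related is no guarantee.

Your insertion would probably look fine, since it relies on the antibiotic. The trouble would come on xylose, where nearly every cell that kept the cassette would still form a colony. Your 24 picks would have about a 3% chance of including a deletion, and you could spend weeks blaming the transformation.

So the plan needs a different allele. XylR(A7S) gives essentially no selection in S. gordonii, whereas XylR(A7T) gives around a thousandfold. Both can be excellent in S. mutans, so experience there may not separate them. The suspected explanation is a difference in repressor stringency, but that isn't established.

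Get A7T, and sequence the repressor, promoter, ribosome binding site and toxin gene, since cassettes can pick up changes during construction. The figures come from one strain, so insert it in your operon alongside a parallel A7S build, and plate dilutions of several clones with and without xylose. Look for healthy uninduced growth and a ratio of at least 1,000, at which five colonies should give you a 95% chance. If the ratio is near one, change the variant and test a second locus instead of picking more.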